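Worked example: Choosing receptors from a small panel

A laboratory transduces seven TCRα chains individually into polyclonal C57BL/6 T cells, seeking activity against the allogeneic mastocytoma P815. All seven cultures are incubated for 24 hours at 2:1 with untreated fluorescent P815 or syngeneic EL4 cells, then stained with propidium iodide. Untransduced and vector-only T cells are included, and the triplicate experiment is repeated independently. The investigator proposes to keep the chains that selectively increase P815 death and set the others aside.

Every chain in this panel has been tested directly for killing, so the investigator can proceed as proposed.

Trouble arises when proliferation against tumor cells determines which chains reach the killing assay. Cells may destroy a target while dividing too little to register, and such a filter can remove roughly half of the useful chains, although that figure is uncertain. In those screens, one adds splenocytes of the tumor's MHC haplotype as a second stimulator and advances chains responding to either. Here, nothing was filtered out beforehand. A splenocyte assay would only nominate candidates for a test they have already taken.

The analysis is therefore the ordinary one. For each well, divide the number of dead fluorescent targets by the total number of fluorescent targets. Compare the groups by ANOVA with Tukey's correction. Retain a chain if its cells kill significantly more P815 than both untransduced and vector-only cells do, while leaving EL4 death at background. The remaining chains can be set aside on the strength of these measurements.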